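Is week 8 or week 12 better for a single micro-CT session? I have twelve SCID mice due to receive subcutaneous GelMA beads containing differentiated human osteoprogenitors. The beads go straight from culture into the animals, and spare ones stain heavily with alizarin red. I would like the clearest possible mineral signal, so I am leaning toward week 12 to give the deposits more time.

Both dates are probably too late. You mention no BMP-2, and without an osteoinductive factor, precultured mineral in these gels can be resorbed under the skin, however heavily it stains beforehand. Expect it to be detectable in weeks 1 to 3 and largely gone from about week 5. Scan around week 2 and harvest by week 3. Evidence for the timing is limited, so check it first by scanning a few animals weekly through week 5. If you need mineral at week 8 or 12, add BMP-2 when you implant.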